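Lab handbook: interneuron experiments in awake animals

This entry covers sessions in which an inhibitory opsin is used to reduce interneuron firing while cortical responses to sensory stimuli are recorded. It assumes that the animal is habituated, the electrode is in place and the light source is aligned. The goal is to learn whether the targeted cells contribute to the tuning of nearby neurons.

Use the lowest intensity that clearly raises spontaneous firing, and confirm that the cortex keeps its original state.

1. Record spontaneous and evoked activity before illuminating. This reference cannot be recovered later.
2. Increase brief pulses from dim, without stimuli, and stop at the first clear rise. Do not survey higher powers, because strong silencing can remove sensory responses and produce irreversible burstiness.
3. Check that 100 × (on − off)/off is about 25–100% for spontaneous population firing. Brightness alone does not indicate suppression, so titrate every animal and revisit this range for new opsins or areas.
4. Interleave trials at that setting, subtracting each condition's own baseline because light raises background firing. Interleaving cannot undo a harmful calibration, which affects both conditions.
5. Compare light-off rates, burstiness and responses with step 1, after calibration and when finishing. The risk has not been quantified and labs get different results with bright light, so each preparation needs checking.
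6. If these measures shift persistently, repeat gently in an unexposed animal. A null from altered cortex reveals little about normal tuning.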